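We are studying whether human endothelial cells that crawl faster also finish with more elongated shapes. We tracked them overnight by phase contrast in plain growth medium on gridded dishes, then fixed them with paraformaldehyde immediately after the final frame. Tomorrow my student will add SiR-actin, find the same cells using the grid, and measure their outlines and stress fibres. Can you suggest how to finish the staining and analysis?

Most people would simply stain with the SiR-actin on hand, wash and segment, and that is right here. Trouble arises when cells are alive with this probe inside them. Its tight binding stabilises actin and, in susceptible lines such as HeLa, can produce blebs and clumps, with verapamil making matters worse. A fluorescent movie would therefore have called for SiR-XActin, left in the medium without verapamil.

In your experiment, all the movement happened in dye-free medium, and fixation preserved the final shapes. Tomorrow's stain cannot alter the tracks or provoke the cells to build new fibres.

Have your student apply 500 nM SiR-actin in PBS for around an hour in the dark, with no efflux inhibitor, and then wash. The signal will withstand rinsing. Image every dish at the same unsaturated exposure, match cells by grid position, and check each outline against the last phase-contrast frame. Measure elongation as the major axis divided by the minor axis of a fitted ellipse. Then plot it against each cell's mean speed, accounting for dish-to-dish differences in the analysis.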